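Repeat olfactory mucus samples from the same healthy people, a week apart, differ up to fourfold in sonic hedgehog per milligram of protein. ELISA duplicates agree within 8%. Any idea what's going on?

My best bet is that you're collecting a different mixture of fluids each time. Duplicates only test the final measurement, while a small shift in sponge position can change the balance of olfactory mucus, respiratory mucus and plasma. I'd consider these causes, in order:

1. The sampling site varies. Olfactory epithelium is patchy, and a sponge picks up respiratory mucus on the way in and out. Place it under endoscopy, shield it in transit, and keep the side, depth and dwell time fixed. Even a well-placed sponge may collect mostly respiratory mucus, so also try pooling saline in the cleft: instill 1 mL at 37°C with the person kneeling, forehead on the floor, wait one minute, and catch it as they stand. This may not be better for sonic hedgehog, so pilot both in opposite nostrils, comparing repeatability and enrichment per unit protein over respiratory mucus.

2. The denominator is moving. Plasma leakage or reflex secretion can raise total protein without adding sonic hedgehog. Collect gently, flag bloody samples, and report concentration per mL as well for undiluted mucus.

3. Recovery or calibration differs between batches. Sonic hedgehog is lipid-modified and can be lost on sponges, on plastic or in the mucus pellet. Use low-binding tubes, standardize spinning and time to freezing, and run each person's visits on one plate.

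4. The variation is biological. Recent colds, allergy and time of day could contribute, so use a fixed appointment time and postpone anyone with symptoms.

Start by plotting sonic hedgehog per mL and total protein separately. If the former is steady while protein swings, the normalization is responsible. Then rerun your most discordant pairs together at two dilutions, repeating the protein assay and adding albumin and a Bowman's gland marker such as LCN15. If the gap closes, it was the assay run, while disagreement between corrected dilutions suggests matrix interference. High albumin in the low sample suggests leakage, and sonic hedgehog tracking the gland marker suggests a varying share of olfactory mucus.

If that doesn't settle it, sample both sides in five people, twice on one day a few hours apart, and again a week later. Similar scatter within a day and between weeks points to collection. If you can't reduce it, average three visits per person, which cuts the random error by about 40%, and power the study for what remains.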